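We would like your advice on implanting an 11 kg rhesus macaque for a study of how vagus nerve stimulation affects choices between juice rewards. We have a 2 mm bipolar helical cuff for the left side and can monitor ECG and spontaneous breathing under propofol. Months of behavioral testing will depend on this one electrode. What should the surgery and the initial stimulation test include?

Spend your effort on finding the sympathetic trunk. It normally runs alongside the left vagus in rhesus macaques, and in a minority the two are merged. If you cuff the apparent nerve directly, your choice data could reflect stimulation of both.

Expose about 3 cm of vagus and follow the trunk over that full length, treating any stretch where you lose it as a possible merger. A distinct trunk comes away with ordinary microsurgery and the epineurium intact. Only merged nerves call for delicately opening the shared sheath, since that can damage fiber bundles. Place the cuff so that no coil includes the trunk, and verify this visually, because normal-looking responses won't prove it.

Then test under propofol with 30-second biphasic trains at 30 Hz and 100 µs per phase, leaving at least 30 seconds between them. Work upward within 0.2–2 mA. Breathing should slow from about 1 mA, while heart rate changes little.

Enclosed sympathetic tissue seems able to raise heart rate, though that rests on little evidence. If you see a rise, examine the cuff for such tissue, reseat it and repeat the test while the neck is still open.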